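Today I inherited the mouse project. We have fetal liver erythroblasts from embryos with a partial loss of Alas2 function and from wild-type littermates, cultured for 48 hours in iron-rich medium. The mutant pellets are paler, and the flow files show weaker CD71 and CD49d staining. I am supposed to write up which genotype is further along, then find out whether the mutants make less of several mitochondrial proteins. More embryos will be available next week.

My first impulse is to put the mutants ahead, since two markers agree. But these cells are short of heme and may be accumulating iron, a state in which both markers can fall while maturation lags. CD49d could simply share CD71's error. The evidence for that is limited to a human cell line, with no proven mechanism or correction factor, so I need to check it in mouse cells.

Above all, I need May-Grünwald-Giemsa cytospins. I will have them coded and tally proerythroblasts and basophilic, polychromatic and orthochromatic forms. Cell diameter and chromatin condensation will guide me, because color depends on heme. These proportions will decide which genotype I call more mature.

Next I will culture with and without extra iron, and use Prussian blue plus a labile iron probe. I will score a ring when five or more granules span at least a third of the nuclear circumference. Steady transferrin receptor mRNA would not reassure me about loading.

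My eye is fallible, so I also want a rescue. I will include 1 mM 5-aminolevulinic acid during differentiation, confirm that these cells tolerate it, and stage them again. A gain in heme and mature forms, with a loss of any rings, would tie a maturation defect to heme shortage. Redder pellets or more globin would not establish stage by themselves.

For the proteins, sorting on these markers could mismatch the samples. I will collect wild type at perhaps 24, 32 and 40 hours and use a harvest that looks no more mature than the 48-hour mutants. If a protein is still reduced, delay alone is an unlikely explanation. Any later assay needs its own such comparison.

Until then, my write-up will say only that both markers are lower and may not track stage here. I will show any disagreement with the slides and leave speed out unless I follow both genotypes over time.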